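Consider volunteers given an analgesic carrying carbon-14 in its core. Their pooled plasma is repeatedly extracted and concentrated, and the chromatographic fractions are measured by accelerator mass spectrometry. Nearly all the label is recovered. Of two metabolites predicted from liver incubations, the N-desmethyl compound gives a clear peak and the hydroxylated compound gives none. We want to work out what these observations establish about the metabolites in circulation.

Let plasma contain amounts H of hydroxylated metabolite and D of N-desmethyl metabolite. If workup converts a fraction f of the first into the second, the peaks become (1 − f)H and D + fH. Their sum is always H + D, so recovery reveals nothing about f. A missing peak could mean either negligible H or nearly complete conversion.

To distinguish these, minimize f. Precipitate freshly thawed plasma once, cold, without evaporation, and promptly compare it with the processed extract by LC-MS. Hydroxylated metabolite found only in the fresh preparation circulates, and the N-desmethyl peak may represent both.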